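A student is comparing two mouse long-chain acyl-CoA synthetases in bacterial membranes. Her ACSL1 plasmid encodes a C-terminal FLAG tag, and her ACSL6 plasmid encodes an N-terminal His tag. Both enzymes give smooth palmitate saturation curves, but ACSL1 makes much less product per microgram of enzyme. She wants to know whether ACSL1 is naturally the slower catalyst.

**1. Do the curves establish a natural difference?**

No. Only her ACSL6 has its native C-terminus. Extra residues there probably obstruct the domain movement that forms the catalytic site. In human ACSL6, the cost can be roughly tenfold relative to N-terminal tagging, and an enzyme impaired in this way can still give smooth curves.

**2. How can she make the comparison fair?**

She should give both full-length proteins an N-terminal His tag and end each at its natural stop. Untagged versions, the FLAG construct and empty vector need their own cultures. She then measures monomer plus dimer with an antibody against each ACSL, calibrated with known amounts of that protein. Keeping conversion under 20%, she subtracts the empty-vector rate, divides by enzyme amount and fits Vmax and Km. Untagged values settle any disagreement.

**3. Could she just multiply by ten or borrow a published value?**

Neither is safe. Published enzymes may also carry C-terminal tags. Findings across labs are mixed, and the penalty may vary with tag and enzyme, so she must measure it for her ACSL1.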